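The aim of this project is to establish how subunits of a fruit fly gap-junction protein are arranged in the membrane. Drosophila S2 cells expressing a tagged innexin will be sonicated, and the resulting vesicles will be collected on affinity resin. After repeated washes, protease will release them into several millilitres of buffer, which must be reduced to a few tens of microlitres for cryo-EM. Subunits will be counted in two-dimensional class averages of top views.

The eluate will be concentrated roughly a hundredfold, and every contaminant retained by the filter will be concentrated with it. Washed vesicle preparations can still yield images too noisy for useful averaging, probably owing to residual proteins, protease and small fragments. We will therefore include size-exclusion chromatography before vitrification.

At 4 °C, the eluate will be brought to 0.5 ml in a 100 kDa filter, cleared at 10,000g for 2 minutes and applied to Superose 6 Increase 10/300 in elution buffer. Vesicles should appear together in the void, near 8.5–9 ml, ahead of anything able to enter the beads. That peak will be concentrated to about 30 µl and frozen without delay. Low recovery will prompt a search of later fractions for very small vesicles.

The benefit is unproven for this material, so we will also freeze pre-column eluate at matched vesicle concentration. Contrast, distribution and class averages in comparable ice will determine whether later batches need the column. Peak height will play no part in that decision, because light scattering inflates the vesicle signal.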